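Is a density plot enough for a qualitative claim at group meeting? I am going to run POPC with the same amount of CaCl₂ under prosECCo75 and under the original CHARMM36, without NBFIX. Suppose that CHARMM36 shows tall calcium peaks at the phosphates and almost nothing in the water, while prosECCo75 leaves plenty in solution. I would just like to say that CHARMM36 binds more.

That plot would support your claim. The trouble with profiles arises when they look alike, as they do for CHARMM36-NBFIX and prosECCo75 on POPC, where it takes contact counts to reveal how much less NBFIX binds.

Your comparison uses uncorrected CHARMM36, which binds calcium so strongly that it drains the surrounding water and holds ions for microseconds. A difference that large is plainly visible in a profile. Put both curves on the same axes and say that uncorrected CHARMM36 binds more calcium.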